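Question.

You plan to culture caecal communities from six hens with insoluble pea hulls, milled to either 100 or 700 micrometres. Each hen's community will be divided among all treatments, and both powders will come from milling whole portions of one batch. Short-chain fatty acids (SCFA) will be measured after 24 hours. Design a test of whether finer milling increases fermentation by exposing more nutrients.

Model answer. Variation between birds is the obvious concern, but each hen supplies every treatment and serves as her own control.

The harder problem is that the tested property comes packaged in a physical object. Packaging can have effects, which are misassigned unless it is tested separately. For example, the DNA-binding protein TetR can activate a reporter in a malaria parasite by itself, making an attached domain seem active when it contributes nothing detectable.

Here nutrients are packaged in particles, and milling multiplies those particles. Their contribution could be mistaken for improved feeding.

Inert particles can modestly enhance SCFA production by gut communities, with smaller ones doing more, even after 24 hours in 5% glucose. Evidence across laboratories is mixed, and an effect in hens must be checked. Alongside hulls and blanks, I would therefore run washed 100- and 700-micrometre glass beads at 0, 50, 200 and 500 mg per 2 mL. These tubes need fermentable carbon, so I would use 5% glucose and a second level giving hull-like yields. I would favour nutrient exposure only if the hulls' size effect clearly exceeded the beads' at comparable surface area.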